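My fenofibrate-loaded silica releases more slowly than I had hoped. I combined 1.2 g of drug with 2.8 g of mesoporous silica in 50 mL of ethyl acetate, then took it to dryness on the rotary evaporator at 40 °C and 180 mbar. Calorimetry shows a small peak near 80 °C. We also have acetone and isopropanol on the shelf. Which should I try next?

Keep the ethyl acetate and evaporate it at its atmospheric boiling point, 77 °C, with the pump off and the system vented. Wait until the liquid has disappeared before drying below 10 mbar for half an hour. Your peak suggests crystals outside the pores, and hot solvent probably holds the drug in solution long enough to get inside. Warming the bath at 180 mbar will not do this, because the liquid still boils cool. Temperature can matter more than solvent, so retest release on this batch before switching solvents or using less drug.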